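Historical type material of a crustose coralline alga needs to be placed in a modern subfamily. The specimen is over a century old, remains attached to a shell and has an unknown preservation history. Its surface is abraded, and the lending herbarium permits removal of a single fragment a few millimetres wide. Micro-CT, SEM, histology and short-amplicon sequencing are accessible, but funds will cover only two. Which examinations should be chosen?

I would choose short-amplicon sequencing and SEM. Sequence data offer the firmest placement and may settle genus and species too. SEM provides insurance if the DNA fails, because cell fusions, secondary pit connections and any buried conceptacles survive beneath an abraded surface.

Photograph the specimen first and check that the crust sampled matches the protologue, since shells often carry several species. Split the fragment before any treatment, reserving about two thirds of the clean, shell-free tissue for DNA. Fracture the remainder vertically for SEM, through a conceptacle if possible. Imaging it uncoated at low vacuum keeps it reusable.

Use a laboratory experienced with historical material, with extraction blanks and no modern corallines handled alongside. Target overlapping rbcL or psbA pieces of roughly 100 to 250 base pairs, and confirm results with independent amplifications. Age alone is no bar, although past formalin exposure could prevent recovery. Check that the sequence agrees with the anatomy, and treat abraded epithallial characters as unknown.

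Histology would be preferable to SEM only if placement depended on conceptacle development or soft structures, and decalcification sacrifices the mineral skeleton. Micro-CT is most useful if sampling is refused or hidden conceptacles must be located, but rarely resolves cell connections reliably. Return the stub and any remaining extract to the herbarium.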